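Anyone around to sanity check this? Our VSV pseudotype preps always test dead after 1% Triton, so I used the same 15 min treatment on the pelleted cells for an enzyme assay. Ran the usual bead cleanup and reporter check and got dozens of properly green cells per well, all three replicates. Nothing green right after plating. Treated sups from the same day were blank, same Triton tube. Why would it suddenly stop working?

Most likely the Triton is fine and the treatment doesn't carry over from sups to pellets. A detergent that kills free virus can leave cell lysates infectious, possibly because the extra lipid and protein soak up detergent and clumps shield their contents. Your blank sups argue against a bad tube, and green appearing only later suggests new expression. Treat these lysates as infectious, keep them contained, and tell your safety officer, especially if any have already left containment.

There are three explanations worth separating:

- Particles survived because lysis was incomplete or detergent ran short. This is my best bet. Fully resuspend the pellet before adding detergent, use at least ten pellet volumes of buffer at 1% final Triton, mix throughout and clarify before the beads.
- Intact GFP-positive producer cells came through and attached. This is less likely with nothing green at plating, although a few floating cells are easy to miss. Spinning and 0.45 µm filtration should remove them.
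- The reporter cells took up GFP protein or leftover plasmid. Protein usually looks dim or punctate and fades, so it fits poorly. Plasmid is only relevant if you transfected a GFP construct, and nuclease should reduce it.

To tell them apart, split one cleaned lysate and plate it as is, filtered, and preincubated with neutralising antibody against your envelope protein. Signal that passes the filter but is neutralised means surviving particles. Signal lost on filtering points to cells or virus trapped in debris. Include untreated virus, mock lysate and a low-dose virus spike into cleaned mock lysate, so you know a blank result is meaningful.

Then validate the revised treatment on your largest pellet in three independent preps, and write a maximum cell number per mL into the protocol. If any prep still comes up green, try more buffer, a longer incubation or another detergent, checking enzyme activity alongside. Harsher detergents, even SDS, aren't necessarily better at inactivating infected cells, so I'd try 0.5% NP-40 substitute for 30 minutes at room temperature. It may not clear VSV pellets either, so it needs the same validation.

In the meantime, running the enzyme assay inside your existing containment is the quickest way to get your data.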